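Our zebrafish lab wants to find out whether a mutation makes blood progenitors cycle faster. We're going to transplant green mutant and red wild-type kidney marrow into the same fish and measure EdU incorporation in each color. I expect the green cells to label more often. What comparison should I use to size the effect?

Green minus red would count any slowing of red cells as a mutant gain. Such slowing is known in wild-type mouse B cells competing with HVEM-deficient ones, which makes it worth checking in fish.

Transplant a parallel, similarly sized group with green wild-type sibling marrow and the same red preparation, at the same ratio and dose. Compare EdU-positive fractions between groups, green against green and red against red, with intervals based on individual fish. Use the green comparison as the mutant's change under competition, and report the red one beside it.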